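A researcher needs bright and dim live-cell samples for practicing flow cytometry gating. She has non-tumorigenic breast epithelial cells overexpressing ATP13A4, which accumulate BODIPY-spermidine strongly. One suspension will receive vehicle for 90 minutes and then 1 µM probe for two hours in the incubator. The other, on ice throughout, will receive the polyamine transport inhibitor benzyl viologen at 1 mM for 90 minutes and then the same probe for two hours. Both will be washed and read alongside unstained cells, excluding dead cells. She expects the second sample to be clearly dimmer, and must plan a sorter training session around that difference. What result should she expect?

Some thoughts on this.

The vehicle sample should be bright, since these cells are already known to accumulate the probe strongly. What I need to settle is whether anything could keep the second sample bright too.

My first doubt is the inhibitor. Benzyl viologen blocks polyamine uptake in some settings, but I cannot assume it fully suppresses uptake driven by overexpressed ATP13A4. If both tubes were warm, that would matter. Here, however, the second tube stays on ice throughout, including the two hours with probe. Endocytosis essentially stops at that temperature, and ATP-driven transport slows enormously. Accumulation should be low whether or not the drug works. Combining cold and inhibitor prevents her from attributing the difference to either, but gating practice requires no such attribution.

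Could surface binding close the gap? A cationic probe with a lipophilic dye can stick to membranes in the cold. At 1 µM and after washing, I would expect that to lift the cells somewhat above autofluorescence while leaving them far below two hours of active uptake. Could millimolar viologen damage cells and let probe in? Its redox cycling should also be slow on ice, and cells with leaky membranes will be removed by the dead-cell gate. Brief warming at the sorter should add little, because the free probe will already have been washed away.

She should expect the cold, inhibitor-treated sample to be clearly dimmer, probably sitting a little above the unstained cells. I am highly confident of that separation, and she can plan the training session as described.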